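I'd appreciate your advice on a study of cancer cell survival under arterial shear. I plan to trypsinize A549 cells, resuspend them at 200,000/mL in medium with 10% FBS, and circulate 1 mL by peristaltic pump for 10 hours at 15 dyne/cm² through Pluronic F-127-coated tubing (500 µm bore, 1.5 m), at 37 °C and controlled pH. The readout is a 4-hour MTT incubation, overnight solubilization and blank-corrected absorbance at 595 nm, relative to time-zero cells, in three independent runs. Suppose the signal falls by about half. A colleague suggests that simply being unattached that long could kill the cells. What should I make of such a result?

The cells are first trypsinized, but so is the time-zero reference, so immediate harvesting damage largely cancels. They then spend ten hours unattached. For anoikis to explain the result, it would have to remove about half the signal in that time. A549 is a comparatively anoikis-resistant carcinoma line that generally survives a day or more in suspension with serum, so a small contribution is plausible but a halving is unlikely.

Cells could also stay behind in the loop, which holds about 0.3 mL. That volume does not bias the result if equal aliquots of mixed suspension are assayed. Selective sticking would, but Pluronic coating and continuous flow work against it. Recovered cells then convert MTT to formazan, and overnight solubilization by direct addition retains the product from floating and attached cells alike. Provided no medium is aspirated, there is no obvious route for losing half the signal here, although MTT reflects metabolic activity as well as cell number.

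The remaining question is where damage occurs. The stated shear implies a flow of roughly 1 to 1.5 mL per minute, so each cell passes the rollers some 600 to 900 times. A loss of only about 0.1% per pass would halve the population, so the pump could contribute appreciably alongside shear in the tubing.

The likeliest reading is that circulation really has reduced viable cell activity by about half, with detachment playing a minor part. A ten-hour static suspension on a non-adherent surface should stay near the starting signal and would answer the colleague, while a live/dead count would confirm cell loss. The result should be described as the effect of pumped circulation at a nominal 15 dyne/cm². Assigning it to wall shear specifically would require a comparison with wider tubing at the same pump speed and circulating volume.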